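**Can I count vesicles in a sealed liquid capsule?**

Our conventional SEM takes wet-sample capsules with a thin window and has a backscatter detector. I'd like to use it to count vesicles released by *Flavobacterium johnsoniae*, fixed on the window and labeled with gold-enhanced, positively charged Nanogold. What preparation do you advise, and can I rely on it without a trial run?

Gold is your only stain. In atmospheric SEM of this species, it shows cells crisply but leaves released vesicles indistinct. Following it with the whole modified NCMIR sequence makes them countable: osmium with ferricyanide, thiocarbohydrazide, more osmium, uranyl acetate overnight, then lead citrate, using a fume hood and intervening rinses. You can rely on that much.

Visibility through your capsule, and its tolerance of these reagents, need testing. The comparison of a vesicle-rich strain with and without counterstain is needed on either instrument. Plan on counterstaining, and run that pair, plus a stained medium blank, before collecting counts.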